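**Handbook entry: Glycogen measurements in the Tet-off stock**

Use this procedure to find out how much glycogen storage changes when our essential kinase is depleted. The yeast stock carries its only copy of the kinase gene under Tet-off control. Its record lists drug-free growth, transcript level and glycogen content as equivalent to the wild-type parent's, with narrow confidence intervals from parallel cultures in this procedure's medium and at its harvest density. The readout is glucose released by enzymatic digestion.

A strain with a replaced promoter can be partly defective before repression, even when it grows and transcribes normally. In that case, comparing treated with untreated cells understates the gene's role, and wild type and a native-promoter add-back are needed to interpret the result. This stock's record, however, covers glycogen itself under our assay conditions. The untreated cells are a sound reference, so use the ordinary comparison.

1. Start at least three cultures from separate colonies. Independent cultures capture biological variation that repeated wells cannot.

2. Split each culture, adding doxycycline to one half and the same volume of solvent to the other. Pairing keeps differences between starters out of the treatment effect.

3. Use a dose that lowers the kinase transcript while leaving growth largely intact, and verify the drop by qPCR. Severely slowed cells can change their glycogen stores for indirect reasons.

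4. Treat a split culture of the parent in the same way. This routine drug control shows whether doxycycline alters the readout on its own.

5. Harvest all samples at the density given in the stock record. Glycogen varies strongly with growth phase, so mismatched harvests can imitate a gene effect.

6. Process each sample with and without amyloglucosidase, subtract the undigested blank and normalize to biomass. This removes free glucose and differences in sample size.

7. Divide each treated value by its untreated partner. If the parent responded to the drug, divide again by the parent's ratio. Report the geometric mean and its confidence interval, since these effects are multiplicative.

8. Describe the result as the effect of depleting the kinase on glycogen storage. Some protein may remain, so complete loss could have a larger effect.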